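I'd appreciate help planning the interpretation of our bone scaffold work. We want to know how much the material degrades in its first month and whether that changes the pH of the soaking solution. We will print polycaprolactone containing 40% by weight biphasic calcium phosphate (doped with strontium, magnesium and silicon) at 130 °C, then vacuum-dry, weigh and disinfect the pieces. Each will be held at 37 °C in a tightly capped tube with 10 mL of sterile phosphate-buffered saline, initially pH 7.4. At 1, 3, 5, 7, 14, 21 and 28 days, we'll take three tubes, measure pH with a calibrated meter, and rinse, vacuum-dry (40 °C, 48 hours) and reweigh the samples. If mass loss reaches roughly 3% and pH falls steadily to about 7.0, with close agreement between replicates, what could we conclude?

Your pH readings are compared with fresh buffer, so the first question is whether four warm weeks alone could cause the fall. Assuming ordinary PBS with about 10 mM phosphate, going from 7.4 to 7.0 in 10 mL takes roughly 20 µmol of acid. The carbon dioxide in a few millilitres of trapped air supplies around 0.1 µmol, and measuring warm instead of at room temperature shifts the pH by only a few hundredths. Sterile, tightly capped PBS should therefore drift far too little to explain it. A buffer-only tube is a cheap confirmation.

The two weighings differ by disinfection and rinsing as well as soaking, so loose particles or extractable material could count as degradation. That loss would already be present on day 1, whereas a loss that builds over the month points to the soaking. Matched vacuum drying should largely remove water as a source of error.

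The more important limit is what these measurements say about each component. Polycaprolactone hydrolyses slowly, and usually sheds very little mass in a month. The more soluble part of the calcium phosphate can dissolve and reprecipitate as apatite, which can acidify phosphate buffer while returning some mass to the scaffold. Falling pH is therefore not specific evidence of acidic polymer products, and the weight change is a net figure.

You could conclude that the scaffold loses about 3% of its dry mass, net, over 28 days and lowers the pH of this volume of unchanged PBS by about 0.4 units. That is slight degradation with mild acidification, most likely involving mainly the mineral phase. Report the scaffold mass per volume, since the pH shift depends on it and will not transfer directly to perfused tissue. To assign the change to a component, add polymer molecular weight measurements and mineral analysis by X-ray diffraction.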